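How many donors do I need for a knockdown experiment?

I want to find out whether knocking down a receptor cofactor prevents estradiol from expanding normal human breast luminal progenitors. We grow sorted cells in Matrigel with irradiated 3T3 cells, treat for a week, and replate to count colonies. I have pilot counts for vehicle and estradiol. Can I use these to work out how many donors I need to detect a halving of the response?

Ordinarily you would put the pilot difference into a power calculation, but yours may understate the hormone's effect. Irradiated fibroblasts can nearly double progenitor frequency themselves, leaving little estradiol gain for a knockdown to remove. Without them, estradiol can give roughly a twofold gain.

Repeat the pilot with 50,000 progenitors alone per 50 µL gel in a 96-well plate, keeping everything phenol red-free. At that density they should persist. Establish them for seven days with pituitary extract, withdraw it, and give vehicle or 10 nM estradiol for seven more. Keep feeders for the final colony assay. Divide colonies by epithelial cells plated, then base your calculation on each donor's log ratio of estradiol to vehicle frequency.

Verify responsiveness by measuring PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps on treatment day seven. PGR usually rises, but flat PGR and TFF1 alone should not disqualify a donor.

The evidence is thin and laboratories disagree, so include density-matched wells with feeders in this pilot before committing your tissue.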